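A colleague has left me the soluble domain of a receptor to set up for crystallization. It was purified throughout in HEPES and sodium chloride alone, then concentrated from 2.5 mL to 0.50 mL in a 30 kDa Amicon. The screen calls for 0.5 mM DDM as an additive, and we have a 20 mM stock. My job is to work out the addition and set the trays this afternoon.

The obvious move is an ordinary dilution calculation starting from zero DDM, and here that is right. Had detergent been present during the spin, I would need to know how much this device retains at that starting concentration, since micelle mass versus cutoff wouldn't tell me. But this protein has only seen HEPES and salt, so there was no detergent to retain or lose. The volume is (0.5 mM × 0.50 mL) / (20 mM − 0.5 mM), or 12.8 µL of stock. I'll mix that in and set the trays.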